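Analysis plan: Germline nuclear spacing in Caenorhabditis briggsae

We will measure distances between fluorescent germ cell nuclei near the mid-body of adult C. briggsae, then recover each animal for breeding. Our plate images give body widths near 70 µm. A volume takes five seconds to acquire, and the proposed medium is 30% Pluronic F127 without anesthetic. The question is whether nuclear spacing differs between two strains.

We will first flatten the animals to a compression of 0.5–0.6, calculated as 1 − (bead diameter / uncompressed worm diameter). Uniform 30 µm polystyrene beads give about 0.57. We will suspend them in cold F127, press the coverslip onto a single layer, and let the gel set near 25°C.

Gel resistance needs help from friction against glass. Adult C. elegans cover roughly 120 µm in five seconds when uncompressed and about 24 µm over 40 µm spacers, falling to 1–2 µm over 30 µm spacers. Either looser mount would distort distances between nuclei in different slices.

Applying this to C. briggsae is an extrapolation, and experience is mixed even for C. elegans. We will therefore follow a mid-body landmark every five seconds in several animals per strain before fixing the registration range. Shifts of tens of microns will prompt a check of the gap.

Distances will be calculated after correcting residual internal motion. Sessions will end within ten minutes, which C. elegans tolerates well, and we will compare recovered animals' thrashing and fertility with those of unmounted siblings.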